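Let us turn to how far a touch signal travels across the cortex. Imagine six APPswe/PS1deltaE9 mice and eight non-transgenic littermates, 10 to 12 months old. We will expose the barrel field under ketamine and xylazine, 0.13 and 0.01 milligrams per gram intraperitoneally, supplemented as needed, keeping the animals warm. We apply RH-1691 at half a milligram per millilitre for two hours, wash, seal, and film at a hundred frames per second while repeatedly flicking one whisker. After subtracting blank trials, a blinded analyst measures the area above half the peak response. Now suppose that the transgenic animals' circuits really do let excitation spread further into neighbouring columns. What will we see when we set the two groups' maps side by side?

Each whisker drives its own barrel first, and the dye reports the summed depolarisation as it spreads through the upper layers. Because we draw the contour at half of each animal's own peak, brighter staining or a uniformly larger response will not enlarge it, but a broader profile will.

We might wonder whether the genotypes respond differently to ketamine and xylazine, since anaesthetic depth affects cortical spread. To hide the circuit difference, though, the drugs would have to narrow the transgenic response consistently and by a comparable amount. These are littermates on the same regimen, and we image more than two hours after induction, by which time depth is set by supplements given according to each animal's need. That largely compensates for differences in sensitivity, leaving fluctuations that mainly add scatter to both groups.

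We should therefore see both sets of maps light up over the matching barrel and expand within tens of milliseconds. The transgenic maps will reach further into neighbouring columns, with a larger average area above half the peak.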